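A worm geneticist would naturally assume that any mutation preventing self-fertilisation will do for a cross. Yet I read that sperm lacking the chromatin mark H3K27me3 reportedly give sterile offspring only when the mothers carry a particular pair of mutations. The reason is unknown. With more convenient mothers, the mark might seem dispensable.

What I take from this is that an apparently interchangeable part of a setup may be what lets the effect appear.

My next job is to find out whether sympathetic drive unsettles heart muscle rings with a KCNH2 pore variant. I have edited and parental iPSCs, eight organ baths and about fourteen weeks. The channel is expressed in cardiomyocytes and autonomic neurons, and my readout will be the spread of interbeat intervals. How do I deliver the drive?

I'm tempted by a convenient substitution of my own, a drug in place of a living partner. A substitute reproduces only the function I chose it for, and anything else the phenotype needs is lost. Isoprenaline would be my convenient mother, and mutant neurons the special background. I might wrongly report that sympathetic activity is harmless.

More is known here than in the worms. KCNH2 variants can make the sympathetic neurons themselves overexcitable. Isoprenaline evens out the mutant beat, whereas activating the neurons disrupts it, even under propranolol. That rests on only two variants, so mine needs testing.

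I'll place day-40 mutant sympathetic organoids on four-week mutant rings and culture them for six weeks. I'll also make all-control tissues, and control muscle with mutant neurons to isolate the nerves' contribution. After a baseline, I'll add 100 nM atropine and then 30 µM nicotine while recording. The response can fade, so I'll analyse the first 30 seconds.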